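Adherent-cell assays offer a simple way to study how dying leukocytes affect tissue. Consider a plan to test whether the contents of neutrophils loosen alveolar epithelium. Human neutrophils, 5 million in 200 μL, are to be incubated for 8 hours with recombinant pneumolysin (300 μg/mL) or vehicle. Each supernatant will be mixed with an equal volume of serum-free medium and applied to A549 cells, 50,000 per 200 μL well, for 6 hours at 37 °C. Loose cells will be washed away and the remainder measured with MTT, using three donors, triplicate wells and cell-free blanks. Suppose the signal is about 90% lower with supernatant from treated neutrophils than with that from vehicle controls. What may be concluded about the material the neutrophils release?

Start with what MTT responds to, which is the reducing activity of cells still in the well. A 90% fall could mean that cells detached, or that they died or lost metabolic activity while attached. Your cell-free blanks correct for background colour but cannot separate these outcomes.

Then consider what else you are transferring. Nothing removes the pneumolysin, so after the twofold dilution the A549 cells could receive up to 150 μg/mL, while the vehicle wells receive none. Pneumolysin forms pores in cholesterol-containing membranes, including epithelial ones, and typically damages cultured cells at roughly a few μg/mL or less. The neutrophils will bind some, and some will lose activity over eight hours, but you would need to lose roughly 99% or more before discounting it. You cannot assume that at this dose, and serum-free medium offers no protective serum cholesterol.

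Now imagine that the neutrophils released nothing harmful at all. Residual toxin would probably still kill the A549 cells over six hours, the wash would remove many of them, and MTT would collapse with all three donors. Neutrophil proteases can detach epithelium, but your result would look much the same with or without them.

You could therefore conclude only that the toxin-containing supernatant leaves far fewer viable, attached cells. It would not establish any effect of released neutrophil material, and carryover is likely sufficient to explain it. Run pneumolysin incubated for eight hours without neutrophils and diluted identically. Then neutralise or deplete the toxin in the supernatants with antibody or cholesterol, confirming that this fully rescues the toxin-only control. Any remaining effect can be tested with protease inhibitors and compared with a toxin-free freeze-thaw neutrophil lysate. Count floating and attached cells with a viability stain to distinguish loosening from killing.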